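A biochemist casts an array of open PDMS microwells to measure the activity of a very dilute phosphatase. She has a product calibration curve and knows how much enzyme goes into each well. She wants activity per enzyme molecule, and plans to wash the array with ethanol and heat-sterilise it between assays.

**1. Will MPC polymer applied from ethanol keep her enzyme in solution?**

It may not. Such wells can bind protein much like uncoated PDMS, lowering apparent activity.

**2. What should she do instead?**

Inside a fume hood, she should briefly apply 0.5 wt% Lipidure-CM5206 in ethanol/chloroform (1:9 by volume), remove the liquid and dry fully. The swollen PDMS probably grips the polymer as it contracts.

**3. Will the protection survive her cleaning?**

It should last several cycles. With little evidence available, she should compare labelled albumin binding against bare wells after cleaning.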